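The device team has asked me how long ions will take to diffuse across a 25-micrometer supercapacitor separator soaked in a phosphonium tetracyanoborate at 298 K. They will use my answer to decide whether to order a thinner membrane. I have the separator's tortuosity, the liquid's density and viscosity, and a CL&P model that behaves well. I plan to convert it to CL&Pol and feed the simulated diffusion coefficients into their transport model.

A rushed estimate could make the crossing time four to seven times too long, because time scales as 1/D and conventional CHELPG charges can aggregate polarizable tetracyanoborate despite good fixed-charge behavior.

I will calculate atomic dipole moment corrected Hirshfeld (ADCH) anion charges in Multiwfn, average equivalent atoms, keep the total at −1, and enter them before adding Drudes. I will scale only cation–anion Lennard-Jones well depths, since scaling everything greatly exaggerates mobility. Evidence is limited, so I will check density, anion clustering and the mobility ranking against a liquid of known viscosity before advising.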